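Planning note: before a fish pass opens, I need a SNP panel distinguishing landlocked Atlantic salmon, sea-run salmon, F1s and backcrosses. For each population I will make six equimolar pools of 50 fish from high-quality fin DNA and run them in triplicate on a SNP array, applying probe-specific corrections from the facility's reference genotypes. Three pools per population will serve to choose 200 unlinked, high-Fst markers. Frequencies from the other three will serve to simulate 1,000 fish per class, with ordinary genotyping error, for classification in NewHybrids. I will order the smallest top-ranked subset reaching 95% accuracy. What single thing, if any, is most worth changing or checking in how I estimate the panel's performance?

The array measures the relative fluorescence of two allele signals in pooled DNA. The simulation treats the corrected ratios as true frequencies at well-behaved diploid loci, so anything that shifts a ratio between populations will be counted as power to classify fish.

Chance is the first candidate. Selecting the highest Fst values favours lucky errors, but the simulation uses separate pools, which removes that optimism. Each validation set represents 150 fish, or 300 gene copies, giving a sampling standard error of at most about 0.03. Equimolar pooling of good DNA and triplicate arrays limit technical noise. With 1,000 simulated fish per class, accuracy near 95% has a standard error of about 0.7 percentage points, so taking the smallest passing subset adds little bias. Unlinked markers also justify simulating independent inheritance.

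Systematic signal differences are harder to dismiss. The probe corrections handle unequal allele brightness as seen in the facility's reference fish, but need not handle a flanking variant or null allele common in only one of these populations. Atlantic salmon also retain extensive duplicated sequence, so a probe may register a second locus. Either effect can create or exaggerate an apparent frequency difference, and ranking by Fst favours such probes. The same distortion would appear in all six pools from a population and survive the split intact. Ordinary genotyping error in the simulation would not represent it.

The consequence is greatest for backcrosses, which are distinguished from parents and F1s largely by their proportion of heterozygous loci. Pools never show whether heterozygotes can be called correctly. The fraction of affected markers is unknown and may be small, but a panel trimmed to just reach 95% has little margin for even a few.

The main remaining risk is therefore accuracy overstated by reliance on pooled signals alone. Before ordering, genotype about 30 to 50 fish per population individually, from outside the selection pools, and rerun the simulation using their frequencies at the candidate markers that give clean diploid clusters.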